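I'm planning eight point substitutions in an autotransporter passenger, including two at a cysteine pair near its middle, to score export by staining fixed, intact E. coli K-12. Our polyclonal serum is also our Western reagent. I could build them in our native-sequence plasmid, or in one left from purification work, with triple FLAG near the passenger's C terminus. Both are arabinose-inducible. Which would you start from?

**Best answer:** Ask whether the thing you're varying could also affect how well you detect it. A binding reagent needs a clear approach to its site, and nearby material can deny it that. On polymer-coated nanoparticles, ligands level with the coat can remain mostly unoccupied even with excess protein, probably because adjacent chains crowd over them.

In your case, a substitution might shift parts of the passenger over the sites that the serum uses. With the native construct, that would look identical to failed secretion, and you would overcount export defects. Being polyclonal is no guarantee, as the serum may recognise only a few epitopes on the folded, fixed protein.

Use the tagged plasmid. A lone substitution can wipe out serum staining while the passenger remains exported, active and normal on Westerns, apparently for conformational reasons, so you need a readout independent of those epitopes. Check that the tag leaves expression unchanged and isn't close to any substitution. Then co-stain for tag and passenger in one strain, including untagged and export-defective controls. Cells positive only for the tag have surface passenger. If both stains are negative, test protease accessibility and release into the medium before calling a defect.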